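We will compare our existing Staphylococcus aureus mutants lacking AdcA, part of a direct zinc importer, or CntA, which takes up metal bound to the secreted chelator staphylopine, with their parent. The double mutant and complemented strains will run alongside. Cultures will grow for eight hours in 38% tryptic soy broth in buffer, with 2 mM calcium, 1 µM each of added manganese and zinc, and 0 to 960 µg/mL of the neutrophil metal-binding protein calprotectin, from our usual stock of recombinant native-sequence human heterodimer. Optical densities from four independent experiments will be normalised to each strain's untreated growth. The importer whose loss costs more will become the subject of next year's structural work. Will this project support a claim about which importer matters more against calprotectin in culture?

Calprotectin needs calcium to bind transition metals tightly, and it needs enough capacity to deplete the medium. At roughly 24 kDa per heterodimer, 960 µg/mL is about 40 µM, giving 80 µM of transition metal sites. That comfortably exceeds the added zinc and manganese plus the several micromolar zinc we would expect from diluted broth. Calcium at 2 mM is in ample excess, so the titration should run from metal sufficiency into real starvation. The native sequence also preserves both binding sites, including the histidine-rich S100A9 tail.

Because calprotectin withholds manganese too, we might worry that manganese starvation would obscure a zinc phenotype. All the strains retain their manganese importers, however, and face the same medium, so that pressure is shared. Extra sensitivity that disappears on complementation can be attributed to the missing importer. Our claim is also about resisting calprotectin, which does not require every effect to come from zinc.

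The CntA mutant can still secrete staphylopine without recovering it, which could make zinc less available to AdcA. That might contribute to its defect, but it is a real cost of losing this importer, and cost is what we intend to rank. Compensation between the systems could hide a single mutant's phenotype, although the double mutant would expose that redundancy, and the dose range gives us room to see where either remaining system fails.

Finally, an eight-hour optical density combines lag, growth rate and yield. We would need more to separate those, but any of them counts as impaired growth under calprotectin. Normalising to each strain's untreated culture accounts for baseline differences, and four independent experiments should resolve a substantial gap between the curves.

Yes, we can be reasonably confident that this design will support a claim about which importer matters more against calprotectin under these culture conditions. The controls already cover the plausible alternative explanations, and we should go ahead as planned.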